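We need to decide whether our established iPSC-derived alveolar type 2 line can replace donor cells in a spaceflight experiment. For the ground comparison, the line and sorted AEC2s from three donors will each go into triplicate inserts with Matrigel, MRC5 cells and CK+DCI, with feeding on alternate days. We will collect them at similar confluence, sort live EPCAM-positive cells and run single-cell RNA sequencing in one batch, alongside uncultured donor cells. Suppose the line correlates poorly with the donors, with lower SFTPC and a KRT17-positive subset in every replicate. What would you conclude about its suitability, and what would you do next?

That result would show that the line differs from donor cells in this coculture, but it would leave its suitability for flight unsettled. Several technical explanations look weak. One sequencing batch limits processing differences, and similar confluence reduces differences due to crowding. Sorting for EPCAM should remove nearly all MRC5 cells, and stray fibroblasts would not explain an epithelial KRT17-positive cluster. The uncultured cells will reveal how far the donor benchmark has itself drifted in culture.

My larger concern is that identical conditions may affect the two cell types differently. Adult AEC2s generally need fibroblast support in this kind of culture, whereas iPSC-derived type 2 cells are normally maintained in CK+DCI without feeders. MRC5 cells could supply TGF-beta-family and other signals, or alter the effective Wnt stimulus, pushing the less mature cells toward a transitional or basaloid state. Lower SFTPC with a KRT17-positive subset is just what that would look like. Agreement among replicates would not exclude it, because every insert contains the fibroblasts. I think this is a substantial risk, although immaturity or drift within the line could give a similar picture, and your design cannot separate them.

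I would therefore withhold the verdict and add triplicate inserts of the line without MRC5, using the same passage, Matrigel, medium and feeding, ideally now so that they share the sequencing batch. If SFTPC recovers, the KRT17 subset largely disappears and the surfactant program approaches that of the donors, the coculture is responsible and the line remains a candidate to fly feeder-free. If the defects persist without fibroblasts, keep the donor cells for the flight.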